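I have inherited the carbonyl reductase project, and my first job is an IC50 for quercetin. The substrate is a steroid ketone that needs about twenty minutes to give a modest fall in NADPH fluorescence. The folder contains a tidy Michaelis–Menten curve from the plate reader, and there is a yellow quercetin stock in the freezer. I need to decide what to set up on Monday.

The natural move would be to reuse the plate method and subtract blanks. But that Km curve was collected without quercetin, which absorbs where NADPH is excited. I would be dimming the signal while shrinking an already shallow slope with inhibitor and subsaturating substrate. My enzyme-free wells could fade faster than my reactions, leaving negative rates.

Could I calibrate NADPH at every quercetin concentration? That only divides each slope by a positive number, so a negative stays negative. Extra enzyme is little help if its concentration approaches the IC50.

I will therefore measure the steroid alcohol, which should have essentially no background. First I need to confirm a single product and find an interval over which it accumulates linearly. Then I will run triplicates just below Km, stop them at that interval with cold acetonitrile, add internal standard, and quantify by chromatography and mass spectrometry against authentic product. Blanks must contain none.

Taking solvent controls as 100%, I will fit activity = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary. I have no direct evidence for this pairing, so I will also record fluorescence before stopping those wells.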